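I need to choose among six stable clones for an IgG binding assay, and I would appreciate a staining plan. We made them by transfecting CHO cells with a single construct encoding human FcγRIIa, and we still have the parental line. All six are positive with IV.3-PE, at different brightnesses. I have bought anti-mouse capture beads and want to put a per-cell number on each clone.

The thing to ask before counting with IV.3 is whether the cells also carry human FcγRIIb. Saturating IV.3 can bind it, and such cells need unlabeled, aglycosylated 2B6 in each measurement tube. Your hamster cells received only FcγRIIa, so you can use ordinary staining without 2B6.

1. Titrate IV.3 to a plateau on the beads and on your brightest clone.
2. Stain washed cells on ice in azide buffer for about 20 minutes, then wash cold. If you use Fc block, check that it does not lower the signal.
3. Stain beads at that same concentration in each session, and fit log capacity against log fluorescence.
4. Convert each clone's signal and subtract its converted background from a tube without IV.3.
5. Rank the clones by antibody-binding sites per cell, remembering that true receptor numbers may be up to twice as high.

Evidence on IV.3 specificity is not uniform across labs, so check your vial by staining the parental line, which should stay at background. You can then attribute the clones' signals to FcγRIIa.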